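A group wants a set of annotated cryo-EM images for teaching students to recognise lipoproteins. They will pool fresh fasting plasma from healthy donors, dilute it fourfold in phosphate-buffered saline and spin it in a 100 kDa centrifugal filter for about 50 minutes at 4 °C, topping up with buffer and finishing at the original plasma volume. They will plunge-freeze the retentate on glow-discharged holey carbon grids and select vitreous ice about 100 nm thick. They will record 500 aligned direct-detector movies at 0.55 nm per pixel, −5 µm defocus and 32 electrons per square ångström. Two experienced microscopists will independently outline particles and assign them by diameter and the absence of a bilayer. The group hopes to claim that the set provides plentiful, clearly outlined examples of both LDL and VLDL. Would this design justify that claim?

Fasting plasma contains roughly micromolar LDL and tens of nanomolar VLDL. At the original plasma volume, a square micrometre of 100 nm ice should hold dozens of the former and a few of the latter. Even with substantial losses, 500 movies should capture plenty of both. LDL, at about 22 nm, spans forty pixels, the ice accommodates most VLDL, and the dose and defocus suit outlining at this scale. Intermediate particles blur the size boundary, but a teaching set can use examples well to either side.

Clear outlines also depend on what surrounds the particles. Plasma contains about 70 mg/mL protein, and a 100 kDa filter retains immunoglobulins, fibrinogen and other large proteins along with the lipoproteins. Albumin, at 66 kDa, is nominally below the cutoff, but lies close enough that much is usually retained, especially as concentrated protein fouls the membrane. Topping up washes out only what can pass. Returning to the original volume therefore probably leaves tens of milligrams of protein per millilitre.

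That amounts to many thousands of molecules per square micrometre, with several lying above or below every LDL particle. Protein is considerably denser than ice, whereas a lipid core differs little from it, so faint particles would be viewed through a coarse, granular background. Strong defocus enhances that background too, and frame alignment cannot remove it because it is real structure. Larger VLDL should remain recognisable, but LDL edges are likely to be broken up. Two experts might agree on where the particles are while still drawing boundaries that students could not see for themselves.

Some good examples may appear, particularly where the ice is thinner, so failure is not certain. Nevertheless, the design supports abundance much better than clarity and does not yet justify the claim for LDL. The group should replace the filtration with size-exclusion chromatography, which separates both classes from most albumin and IgG, restore the pooled fractions to plasma concentration, and inspect one grid before recording the full set.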